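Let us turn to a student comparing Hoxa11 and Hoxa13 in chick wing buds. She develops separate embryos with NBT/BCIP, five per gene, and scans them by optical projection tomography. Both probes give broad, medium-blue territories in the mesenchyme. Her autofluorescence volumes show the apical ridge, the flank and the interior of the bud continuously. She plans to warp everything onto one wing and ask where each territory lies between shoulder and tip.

Should she go ahead? Recall when this sort of mapping misleads us. If heavy precipitate blacks out a thin epithelium that we use for landmarks, the registration loses its guide. The epithelial signal then maps into the tissue underneath and appears to overlap whatever is expressed there. That is when fluorescent tyramide detection is worth the trouble.

Now look at her anatomical channel. The ridge is there, the flank is there, and there are no holes. Her colour sits in wide blocks of mesenchyme and has hidden nothing she needs. So yes, she should use the scans she has, and restaining would gain her little.

Here is how she proceeds. She takes an unstained embryo of matching stage and fixes it in 4% paraformaldehyde plus 0.2% glutaraldehyde, which makes the tissue glow more strongly. Its scan becomes her reference. On that wing and on every stained one, she puts corresponding points along the ridge, where the bud joins the flank, and at set fractions along the axes. She fits a thin-plate spline using anatomy alone and checks that the outlines agree. Only then does she apply that transformation to the expression channel.

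Next she combines the five wings for each gene, voxel by voxel. The median gives her a cautious territory that one odd embryo cannot distort much. The mean shows more of the fringes, though her darkest specimens will count for more. As a routine check on precision, she maps a pair of markers known to occupy neighbouring, separate tissues and notes how far they run together.

Then she reads off the positions, and she can believe differences on the scale of these large territories. She may also describe how staining fades within a wing. She should leave absolute levels between embryos alone, because the colour reaction compresses high expression.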